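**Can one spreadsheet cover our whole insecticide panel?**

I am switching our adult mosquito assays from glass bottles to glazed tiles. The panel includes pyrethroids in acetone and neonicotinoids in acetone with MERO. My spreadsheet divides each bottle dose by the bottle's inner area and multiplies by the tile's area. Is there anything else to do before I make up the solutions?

**Best answer**

Keep that calculation for the pyrethroids, but recalibrate the neonicotinoids. Compounds needing MERO can lose roughly 10- to 200-fold in potency on tiles, which would masquerade as resistance. Choose the MERO concentration first, because clothianidin in particular depends on it far more on tiles. Try 2000 ppm, verify that mosquitoes tolerate it alone, and hold it constant. Then derive a provisional dose from a susceptible colony, using fivefold steps between 500 and about 0.006 mg/m². The size of the loss is poorly established, so no spreadsheet multiplier can replace that curve.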